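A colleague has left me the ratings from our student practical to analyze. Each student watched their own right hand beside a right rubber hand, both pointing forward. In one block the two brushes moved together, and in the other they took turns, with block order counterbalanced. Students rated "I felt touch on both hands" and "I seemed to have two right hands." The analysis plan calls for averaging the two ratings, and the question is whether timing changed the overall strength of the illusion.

Is there any reason to distrust that average? It becomes misleading when a matching rubber hand is compared with a wrong-sided one while the real hand is visible. Ownership can then fall while touch on both hands stays high, so the touch item dilutes the difference.

Here the rubber hand was a right hand in both blocks, and only the timing changed. Brushing out of step should weaken both ownership and duplicated touch. The two items should move together, and their mean suits a question about overall strength. I will follow the plan.

First, I will confirm that both items use the same scale in the same direction, and that each student has ratings for both blocks. I will note how many records are incomplete.

Second, I will average the two items within each block for each student. Subtracting the asynchronous score from the synchronous score gives one difference per person.

Third, I will plot those differences to catch entry errors and extreme values, checking anything odd against the original forms.

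Fourth, I will run the paired t-test. The statistic is the mean difference divided by its standard error, which is the standard deviation of the differences divided by √n. It has n − 1 degrees of freedom.

Fifth, I will report the two block means, their difference with its 95% confidence interval, and the effect size, dz = t/√n. Timing generally has a large effect on these ratings, so a class of a couple of dozen should be enough to see it.

If the synchronous score is clearly higher, I will write that brushing in time strengthened the reported illusion. If the interval is wide and includes zero, I will say that this class's data leave the question open. Either way, the planned average gives my colleague the comparison they need.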